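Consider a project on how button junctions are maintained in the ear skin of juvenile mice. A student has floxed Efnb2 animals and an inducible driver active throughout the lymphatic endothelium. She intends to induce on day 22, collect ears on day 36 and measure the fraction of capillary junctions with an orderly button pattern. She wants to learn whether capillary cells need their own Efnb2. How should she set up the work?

Start with what produces a junction score. A capillary cell has its own genotype, but it also belongs to a vessel that drains into collectors. Its junctions can reflect gene loss in that cell, changes elsewhere, or both.

Pan-lymphatic deletion alters capillaries and collectors together. A local requirement and an indirect effect therefore both predict a lower score than in controls. That comparison establishes only that the gene is needed somewhere in the targeted cells.

The indirect route is a practical concern here. Pdgfb-CreERT2 targets collectors and blood vessels and normally spares lymphatic capillaries, yet deleting Efnb2 with it at three weeks leaves ear capillary buttons disorganized two weeks later. Collector damage is the probable cause. The design follows in five steps.

1. To separate the routes, she must delete in collectors while sparing capillaries. Adding a Pdgfb-CreERT2 group is thus the most important change.
2. Since untargeted vessels can be abnormal, the baseline must come from other animals. Each cross needs induced Cre-positive control littermates.
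3. Since the argument depends on where deletion occurs, she must map recombination with a reporter such as R26-mTmG in ears induced on day 22.
4. Since mutant collectors gain LYVE1, she must identify capillaries by blind ends as well as by VE-cadherin and LYVE1 staining, then score matching vessels blind to genotype.
5. She must read those scores against the reporter. Defects only in labeled cells point to local deletion. Defects in unlabeled capillaries point to an indirect effect, though an unlabeled cell may still have lost the gene. Normal capillaries beside damaged collectors show no detectable spread at that time.

If both drivers damage collectors comparably and only pan-lymphatic deletion disturbs capillaries, she has support for a local role. If both disturb capillaries, she should leave that role open and report a requirement within the targeted population.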